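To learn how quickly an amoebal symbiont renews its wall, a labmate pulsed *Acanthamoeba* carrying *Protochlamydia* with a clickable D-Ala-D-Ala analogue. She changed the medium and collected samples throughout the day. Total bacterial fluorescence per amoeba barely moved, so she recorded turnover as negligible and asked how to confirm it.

Most people would first add excess unlabeled dipeptide, but retained probe can keep entering the wall despite competition, concealing losses. She needs a fast, reversible inhibitor that demonstrably prevents labeling in her symbiont. She should compare total fluorescence in inhibited and vehicle chases, sampling closely, then withdraw the drug after an hour. Signal that drops and returns without new probe indicates turnover masked by a reservoir. Rates from *Chlamydia* may not carry over to a species with a full sacculus. If label persists under the block, her reading stands.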